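Dear student,

A microbiologist would naturally assume that an abundant, full-length reporter fusion behaves like the original protein. Yet some bacterial proteins are delivered into host cells efficiently only when the reporter occupies one particular end; at the other, it possibly conceals a signal or disrupts folding. Generally, good expression cannot show that a label leaves interactions alone. Keep that in mind for your neurons.

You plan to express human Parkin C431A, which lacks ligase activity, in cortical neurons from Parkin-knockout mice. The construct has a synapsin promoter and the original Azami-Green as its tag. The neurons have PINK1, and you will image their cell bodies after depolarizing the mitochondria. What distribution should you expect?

Any prediction borrowed from a differently labelled protein assumes that labels are interchangeable, although each brings different contacts. Azami-Green is your reporter, but rather than concealing something, it assembles into tetramers, so changing ends is unlikely to help.

In cultured cells, GFP-tagged C431A stays largely cytosolic because it cannot build more phospho-ubiquitin docking sites. Self-associating GST or Ash restores recruitment, probably by bringing several molecules to each existing site. I therefore suspect you'll see mitochondrial enrichment, and could mistake it for catalysis-independent recruitment in neurons. Your tag and cells still need testing.

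Compare wild type and C431A with both Azami-Green and monomeric GFP. Enrichment of only the tetrameric mutant would implicate the tag, and adding A320R to disrupt phospho-ubiquitin binding should remove it.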